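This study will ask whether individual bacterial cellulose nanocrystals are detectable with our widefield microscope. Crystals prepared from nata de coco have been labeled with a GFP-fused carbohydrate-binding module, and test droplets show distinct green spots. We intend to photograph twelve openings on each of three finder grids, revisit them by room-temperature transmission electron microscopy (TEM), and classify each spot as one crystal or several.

Each image pair records a specimen first wet and then dry. In between, evaporating water can shift and cluster the crystals, breaking the link between spot and object. Drying first would sacrifice much of the GFP signal, so we will immobilize the crystals in gelatin before imaging.

**Preparation.** Labeled crystals at 0.002 mg/mL will be mixed with an equal mass of 2% gelatin, held at 45 °C for 15 minutes and cooled to room temperature. Each Formvar/carbon finder grid will receive 5 µL and be blotted after 2 minutes.

**Acquisition.** We will record fluorescence promptly, let the grids dry, and perform TEM without washing or staining. The crystals remain visible through the gelatin.

**Scoring.** A match will require the surrounding pattern to agree in both images. TEM alone will determine the number of crystals per spot. A gelatin-only grid will provide the background reference.

**Scope.** Residual movement has not been quantified for this preparation, so we will report unmatched spots. Matched single crystals will demonstrate detectability without establishing the fraction detected.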